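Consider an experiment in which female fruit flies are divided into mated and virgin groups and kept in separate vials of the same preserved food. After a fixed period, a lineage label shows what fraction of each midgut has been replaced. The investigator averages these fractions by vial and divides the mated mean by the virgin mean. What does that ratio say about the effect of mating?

Let b be resting renewal and m the increment from mating. The desired ratio is (b + m)/b.

Microbial stress also stimulates renewal, adding v in virgins and u in mated females. Assuming for simplicity that contributions add, we observe

R = (b + m + u)/(b + v).

Virgin food is prone to slime, plausibly because no larvae break up its surface, so v can exceed u. When v − u equals m, R is one despite a real effect. Beyond that point, mating appears inhibitory. This is realistic, since infection can increase mitoses severalfold.

Replication reduces scatter but leaves v intact. The remedy must therefore push v and u towards zero while treating the groups identically. Inspect the food daily, and if film forms, raise Nipagin from 1.5 to about 3 g/L for both, matching solvent. Replace food every one or two days, and exclude slimy vials by a prior rule.

The dose is empirical, so verify clean surfaces and normal survival and laying. Only when virgin renewal is low does a narrow confidence interval around one imply that m is negligible.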